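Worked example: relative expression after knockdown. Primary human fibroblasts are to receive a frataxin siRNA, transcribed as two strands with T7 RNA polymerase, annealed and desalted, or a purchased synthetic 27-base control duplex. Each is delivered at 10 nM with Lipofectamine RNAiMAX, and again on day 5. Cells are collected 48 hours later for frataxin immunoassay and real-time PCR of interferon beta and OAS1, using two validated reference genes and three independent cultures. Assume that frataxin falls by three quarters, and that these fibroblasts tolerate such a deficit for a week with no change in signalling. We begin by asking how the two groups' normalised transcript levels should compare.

Let's put the two treatments side by side. We have assumed that the frataxin deficit changes no signalling, so that alone would give a ratio of one for both transcripts. Dose, lipid and timing also match. However, the RNAs were made differently, and we need to ask whether the cells can tell.

T7 polymerase starts each strand with a nucleoside triphosphate, leaving a 5′ triphosphate. Annealing and desalting do not remove it. T7 can also make longer double-stranded by-products, which desalting leaves behind. A base-paired 5′ triphosphate end is a strong trigger for RIG-I, which primary fibroblasts express, and RNAiMAX delivers the RNA to the cytoplasm where that sensor sits. The synthetic control normally has hydroxyl ends. A blunt 27-base duplex can provoke some response, but generally much less. Sequence-dependent sensing through TLR7 or TLR8 is a minor concern here, since fibroblasts express little of either.

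Is the exposure enough? Triphosphate duplexes can act at around nanomolar concentrations or below, so 10 nM is ample. The first dose can also raise RIG-I levels, priming the cells for the second. By 48 hours after that dose, interferon beta mRNA may be past its peak, but OAS1 should persist. Reference genes cannot remove a real induction.

We should therefore expect both transcripts to be higher in the frataxin siRNA group, with OAS1 roughly tenfold or more above control and interferon beta more dependent on timing. The cause would be the T7-made RNA, even though the result would look like a response to frataxin loss. For a fair comparison, we should use synthetic frataxin and control duplexes of matching length and chemistry, which should give ratios near one. A T7-made non-targeting duplex would expose the artefact, and phosphatase treatment with size purification should largely remove it.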